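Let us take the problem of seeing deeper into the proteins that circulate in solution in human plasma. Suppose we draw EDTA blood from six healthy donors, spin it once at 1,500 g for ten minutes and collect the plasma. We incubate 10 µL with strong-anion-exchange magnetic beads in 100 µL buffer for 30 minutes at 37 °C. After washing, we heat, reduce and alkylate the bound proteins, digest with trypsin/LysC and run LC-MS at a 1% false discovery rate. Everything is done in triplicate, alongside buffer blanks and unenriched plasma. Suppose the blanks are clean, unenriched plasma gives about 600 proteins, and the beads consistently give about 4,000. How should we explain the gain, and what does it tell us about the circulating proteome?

Let's first ask what is in the tube. Our 10 µL holds about 700 µg of protein, mostly albumin and a few other abundant species. The beads retain perhaps a few micrograms, so competition for their surface can compress the dynamic range and uncover scarce soluble proteins.

But have we only got dissolved protein? One spin at 1,500 g leaves roughly 10,000 platelets per microlitre, varying with handling. At about 2 pg each, that gives us 200 ng of platelet protein, plus vesicles and cell fragments. In neat plasma this is only 0.03%, and mostly invisible. However, these particles are negatively charged and bind at many points, so they should survive washes that remove most albumin. They could then make up around a tenth of the digest, enough to identify thousands of proteins. By comparison, a soluble cytokine at 10 pg/mL supplies just 0.1 pg. Buffer blanks contain no platelets, and triplicates share the same ones, so neither exposes this.

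Most of the gain therefore probably comes from capturing residual platelets, fragments and extracellular vesicles, with a smaller contribution from soluble proteins. The identifications can be real without showing that 4,000 proteins circulate in solution. To apportion them, we should compare the same fresh plasma after one spin, after a second at 2,500 g for 15 minutes, and after ultracentrifugation, counting platelets and following ITGA2B and talin. We expect the count to fall substantially, and the proteins remaining in the final supernatant are our best soluble candidates.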